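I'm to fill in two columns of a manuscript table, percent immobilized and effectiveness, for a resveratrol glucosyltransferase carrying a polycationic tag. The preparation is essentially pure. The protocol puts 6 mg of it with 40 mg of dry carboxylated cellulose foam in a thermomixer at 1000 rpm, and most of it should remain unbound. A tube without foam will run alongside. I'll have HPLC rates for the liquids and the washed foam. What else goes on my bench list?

I need protein measurements too. It's tempting to say that if the foam-free tube keeps its activity, whatever disappears from the other tube must be bound. But that tube can't show me a loss that depends on foam. With this much enzyme and this much agitation, rates alone would make my first column about twice, and my second about half, what a protein balance gives.

I'll take totals of protein and activity at the start (P₀, A₀), then again in the pooled supernatant and washes (P₁, A₁). My protein blank will be buffer mixed with foam. I must look for precipitate, or I'll count it as immobilized. The washed foam gets the same activity assay, giving A_obs.

Then I'll compare A₁/P₁ with A₀/P₀. If they agree, either yield can go in. A drop won't tell me its cause, but it will mean the table needs three columns. In that case I'll enter protein yield as 100 × (P₀ − P₁)/P₀, apparent activity yield as 100 × (A₀ − A₁)/A₀, and effectiveness as A_obs/[(P₀ − P₁) × A₀/P₀], footnoted as protein-based.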